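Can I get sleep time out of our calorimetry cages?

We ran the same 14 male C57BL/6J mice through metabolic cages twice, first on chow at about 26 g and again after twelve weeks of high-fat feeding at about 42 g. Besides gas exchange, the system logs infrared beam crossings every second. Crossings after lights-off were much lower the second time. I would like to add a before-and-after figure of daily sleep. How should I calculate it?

Most people would first score every gap of at least 40 seconds between crossings as sleep. That is reasonable for your lean session, but in obese mice it can erase the extra hour or two of daily sleep that EEG detects. Cutoffs of 20, 30 or 50 seconds fail too, so agreement among them proves nothing. Pairing will not rescue you, because a mouse's scoring error can change as it becomes obese.

Make the figure about locomotor activity. Total each mouse's crossings by light phase and in two-hour bins, compare the sessions within animals, and state that these data cannot establish whether sleep changed. Diet can alter sleep without a matching change in movement.

For sleep itself, record EEG/EMG, ideally with age-matched chow controls, and check that the setup permits normal weight gain. If you log beams simultaneously, calculate beam-scored sleep minus EEG sleep for each mouse, session and phase. Adopt the beam score only if the change in that bias between sessions is small relative to the effect you expect.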